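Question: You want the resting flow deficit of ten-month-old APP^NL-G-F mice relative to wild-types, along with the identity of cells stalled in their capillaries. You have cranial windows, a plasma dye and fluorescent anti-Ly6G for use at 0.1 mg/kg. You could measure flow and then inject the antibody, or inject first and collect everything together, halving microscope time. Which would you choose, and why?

Model answer: Collecting everything together exposes the system to a reagent before its resting state is known. Whatever accompanies a measurement can change the quantity measured, however clean the data look. In brain slices, recording pipettes can miss connections between neurons, possibly because their leaking solution suppresses transmission before recording starts.

Here the exposed structure is the neutrophil lodged in a capillary. Roughly 5% of capillaries are blocked in the model, against 0.5% in wild-types, so easing blockages would mainly benefit the model and make its disease look milder.

I would therefore measure first. Although 0.1 mg/kg does not deplete neutrophils, it can increase flow selectively in amyloid mice, probably by making the cells less adhesive. I would record flow, count stalls as stationary shadows in the plasma, and only then label them. Since laboratories have obtained mixed results, I would check the effect by remeasuring the same vessels in both genotypes, alongside vehicle controls. The pre-injection difference is the deficit I would report.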